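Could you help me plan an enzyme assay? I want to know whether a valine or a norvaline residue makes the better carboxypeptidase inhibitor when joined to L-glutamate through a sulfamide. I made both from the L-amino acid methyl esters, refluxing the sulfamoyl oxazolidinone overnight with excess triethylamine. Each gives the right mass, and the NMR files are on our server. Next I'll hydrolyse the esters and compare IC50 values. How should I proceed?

Open the carbon spectra first, and be ready for doubled α, β and carbonyl signals. Prolonged hot base can scramble these centres, leaving up to about half of either sample as a diastereomer of identical mass. Your potency ranking could then reflect composition. Integrate resolved methoxy signals, checking the assignment by spiking with material made from one D partner.

If they are mixtures, remake them. Heat the glutamate ester hydrochloride (2 M, acetonitrile) with 3.3 equivalents of sulfuryl chloride, without base, for 24 hours at 60 °C to reflux, trapping the fumes. Evaporate, stir in ether for an hour, filter and concentrate. Combine this chloride (0.14 M, dichloromethane) with 1.1 equivalents of the partner hydrochloride. On ice, add 1.3 equivalents of triethylamine, increasing toward 2.1 if conversion stalls. After 30 minutes at room temperature, wash with 1 M HCl and brine, then chromatograph.

Evidence for the scrambling is thin and its cause unproven, so measure the new ratios too, crude and purified. Check again after hydrolysis, then run your inhibition curves.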